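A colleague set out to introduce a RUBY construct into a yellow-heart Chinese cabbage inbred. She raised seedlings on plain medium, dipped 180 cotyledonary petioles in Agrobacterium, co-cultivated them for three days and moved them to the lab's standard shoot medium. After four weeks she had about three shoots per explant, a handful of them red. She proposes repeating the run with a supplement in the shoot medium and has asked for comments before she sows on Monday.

The most useful change belongs in Monday's sowing. She should put 50 µM tenoxicam in the germination medium and nowhere else. Cotyledons from seedlings raised on this immune-dampening compound can yield around a third more shoots after inoculation, which for her would mean about four per explant. Supplying it in the shoot medium, or during co-cultivation, appears to come too late to help.

She should also question the standard medium. Agrobacterium commonly cuts regeneration by about half, and a recipe developed for uninfected tissue can leave inoculated petioles short of auxin. She should plate dipped explants on the standard NAA level and several higher levels, with cytokinin unchanged, and keep the most productive.

The pretreatment has not been widely validated. I would therefore sow a solvent-only batch too, aim for three replicates of 50 explants per treatment, and leave some additional explants undipped as a baseline. When she counts at 25–30 days, she should record which explant produced each red shoot, because neighbours on one petiole may represent a single event.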